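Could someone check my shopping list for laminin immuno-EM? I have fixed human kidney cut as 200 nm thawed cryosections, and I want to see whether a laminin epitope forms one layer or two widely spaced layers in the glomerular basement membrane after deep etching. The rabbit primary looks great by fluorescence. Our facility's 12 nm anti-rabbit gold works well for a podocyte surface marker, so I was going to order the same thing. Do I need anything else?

Change the order to unconjugated goat anti-rabbit IgG plus 12 nm gold anti-goat IgG, and use them in that sequence after your primary. Direct gold secondaries can label cell surfaces nicely yet barely mark basement membrane that fluoresces well. The likely reason is poor entry into dense matrix, whereas the unconjugated bridge may get in and present extra, reachable binding sites.

Refix, quench, and block overnight in cold 2% IgG-free BSA/PBS. Anti-goat gold binds goat serum and may recognize bovine IgG. Leave the primary on overnight at 4°C. Start the bridge at your fluorescent secondary's concentration for two to three hours, then give the gold two hours at about 1:15, both at room temperature. Wash after every antibody and finish in 2% glutaraldehyde.

Include no-primary and no-bridge sections while titrating. Borrow some facility gold for a two-layer comparison too, counting particles per membrane length, since the evidence covers just one matrix protein qualitatively. Expect up to 10–15 nm of added reach, which suits widely spaced layers but not ones 10–20 nm apart.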